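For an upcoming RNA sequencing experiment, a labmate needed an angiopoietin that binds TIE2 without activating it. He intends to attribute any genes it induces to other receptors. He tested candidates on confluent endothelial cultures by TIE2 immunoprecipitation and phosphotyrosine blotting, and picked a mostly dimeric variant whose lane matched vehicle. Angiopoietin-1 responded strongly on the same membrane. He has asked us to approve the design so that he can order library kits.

A TIE2 blot reports an average over all the receptor in the culture. In confluent cells, a weak angiopoietin may activate just a small portion at junctions. When a fraction f of the starting signal rises k-fold, the overall change is 1 + f(k − 1). A fivefold increase in one twentieth of the signal would thus appear as 1.2-fold, which is easily mistaken for nothing.

His design depends on the variant leaving TIE2 off. If it does not, he could assign TIE2-driven genes to other receptors. The strong angiopoietin-1 lane says little about sensitivity to a dimeric ligand, so approval should wait for the following work.

1. He should grow the cells intended for sequencing to confluence on coverslips.
2. He should stimulate for one hour, titrating from a few hundred ng/mL and including his planned dose. The controls are vehicle, angiopoietin-1 and angiopoietin-2, which recruits TIE2 while activating it little.
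3. He should fix, co-stain for nuclei, total TIE2 and phospho-TIE2 (Tyr992), and image everything at the same nonsaturating settings.
4. With samples coded and the phospho channel off, he should outline several hundred contacts per condition between randomly picked cells.
5. In each outline, he should divide background-subtracted phospho signal by total TIE2. The decision rests on this ratio, since receptor accumulation alone can brighten a junction.
6. He should compare with vehicle over at least three independent experiments, using one summary value per condition from each, and confirm specificity by TIE2 knockdown.

If the ratio rises reproducibly, the variant is a weak junctional agonist and cannot serve his purpose. If it stays level and the controls work, he can proceed, stating the smallest increase that vehicle variability would let him detect. This readout has been tried with few ligands, in cells overexpressing TIE2, so a TIE2 knockdown arm in the sequencing would be a useful direct check on his gene assignments.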